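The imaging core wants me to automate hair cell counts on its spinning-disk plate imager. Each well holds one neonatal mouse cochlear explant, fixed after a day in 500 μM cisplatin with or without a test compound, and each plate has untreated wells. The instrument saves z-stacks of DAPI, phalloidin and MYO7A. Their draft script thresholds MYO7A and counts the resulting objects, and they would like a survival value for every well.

The choice of detection channel will matter more than any tuning I do. At this dose and duration, MYO7A can sink almost to background while nearly all hair cells stay intact, most likely because translation is suppressed. The draft would call those wells wiped out, and a compound that merely kept the stain bright would look like a rescue.

I will detect bundles and cuticular plates in the phalloidin channel, then link each to an unfragmented nucleus directly underneath. That pair counts as one cell, with no MYO7A cutoff. I must restrict the depth of the search, or dying supporting cells lower down will be mistaken for hair cells. The script will export cells per 100 μm from matched basal stretches, with MYO7A brightness in a separate column.

To validate it, I will inspect side views by hand and confirm that both detectors agree in untreated wells. I also want a duplicate plate fixed after 24 hours in drug-free medium. In its cisplatin-only wells, MYO7A should rebound while structural counts stay level. Any apparent protection must hold on that plate too.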